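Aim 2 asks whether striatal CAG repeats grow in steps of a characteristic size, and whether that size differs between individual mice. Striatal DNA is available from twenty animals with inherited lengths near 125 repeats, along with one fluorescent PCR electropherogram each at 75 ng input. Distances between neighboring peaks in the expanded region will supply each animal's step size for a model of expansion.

Spacings will be calculated only between reproducible peaks. At this input, peak positions and heights can differ between amplifications, perhaps because few templates contribute, so single traces could create false steps. Every mouse will receive five independent, separately analyzed PCRs, or (s/d)² if greater, where s is the pilot standard deviation and d the target standard error. We will report each matched peak's detection count and the mean and standard deviation of its position and height. Pooled periodicity will not validate individual peaks. Mice lacking stable peaks will contribute only averaged distributions and expanded fractions.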